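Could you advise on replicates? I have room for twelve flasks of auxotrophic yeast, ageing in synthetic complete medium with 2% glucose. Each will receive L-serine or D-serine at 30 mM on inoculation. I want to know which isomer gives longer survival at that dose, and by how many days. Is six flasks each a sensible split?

With no untreated group, any effect common to both arms will be invisible. In Chlamydia-infected cells, for instance, the medium change used to deliver a solvent control itself weakens the histone marks under study, which only undisturbed wells reveal. Your D arm is likely to be active too, since D-serine extends yeast lifespan at 10–30 mM, though not at 5 mM.

That misleads people who read L minus D as the entire benefit of supplementation. You are asking for the difference between the isomers, which stays the same wherever the untreated curve lies.

Go ahead with six independent cultures each. Randomise their shaker positions, and report L minus D at 30 mM, in days, with its confidence interval.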